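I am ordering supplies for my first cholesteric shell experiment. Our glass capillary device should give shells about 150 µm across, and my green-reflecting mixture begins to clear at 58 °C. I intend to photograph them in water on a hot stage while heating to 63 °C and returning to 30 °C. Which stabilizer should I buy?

The customary purchase is 87–89% hydrolyzed PVA for its surface activity, but at 5 wt% it can leave shells bursting seconds after they cool out of the isotropic phase. Since you will cross clearing, buy 98% (13–23 kg/mol) or 99+% (85–124 kg/mol). Dissolve it at 90–95 °C and use 5 wt% inside and outside. Expect few focal conic domains near clearing with the former and none with the latter. The evidence for survival is narrow, so compare shell counts before and after a small practice run.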